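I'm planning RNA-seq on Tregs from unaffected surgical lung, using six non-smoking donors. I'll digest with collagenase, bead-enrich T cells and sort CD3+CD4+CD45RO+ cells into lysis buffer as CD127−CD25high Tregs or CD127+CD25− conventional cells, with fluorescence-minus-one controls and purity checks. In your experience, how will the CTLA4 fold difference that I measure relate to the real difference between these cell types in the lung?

Let's work from the biology and the gates, since I have no bench experience to draw on. Tregs express CTLA4 constitutively, while conventional memory cells express less unless stimulated.

First we ask who lands in the Treg gate. Activated conventional cells can raise CD25 and lower CD127, and a purity check on those markers wouldn't expose them. But in unaffected lung, a stringent CD25-high gate should contain mostly real Tregs. Suppose, purely for illustration, that the true difference is eightfold and 20% of our Tregs are contaminants with baseline CTLA4. We'd measure 6.6-fold, and activated contaminants would dilute it less because they express CTLA4 themselves. They would need to dominate to change our reading, which is unlikely here. FOXP3 and Helios staining on a spare aliquot would check that.

Next we look at the comparator. Selecting CD127-positive, CD25-negative cells omits some activated conventional cells, so our ratio may be somewhat higher than one against all conventional memory cells. It remains valid for the populations we defined.

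Then there's digestion, which induces stress genes. Both populations share the same tube, however, and a short digest without deliberate receptor stimulation is unlikely to close a large, established CTLA4 gap.

So we should expect CTLA4 to be clearly higher in Tregs, roughly severalfold, and the measured difference to be a reasonable estimate of the real mRNA difference between these populations in lung. We shouldn't translate it directly into surface protein, because most CTLA4 is held inside the cell.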